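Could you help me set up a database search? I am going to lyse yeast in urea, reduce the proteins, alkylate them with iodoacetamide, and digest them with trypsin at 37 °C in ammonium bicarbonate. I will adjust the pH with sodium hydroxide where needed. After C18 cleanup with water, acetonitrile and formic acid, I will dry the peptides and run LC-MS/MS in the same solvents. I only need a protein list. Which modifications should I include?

Most people would start with a standard tryptic search, and that is right here. Extra precautions are needed when peptides meet a trialkylamine: at molar concentrations, trace aldehydes in triethylamine and tripropylamine add about 26 and 40 Da, respectively. Your bases are ammonium bicarbonate and sodium hydroxide, and no later step introduces a trialkylamine. You therefore have no reason to add those shifts, a separate base control or an aldehyde scavenger.

Search against the yeast reference proteome plus common contaminants, with trypsin specificity and up to two missed cleavages. Set cysteine carbamidomethylation, +57.021 Da, as fixed. Allow methionine oxidation, +15.995 Da, and protein N-terminal acetylation, +42.011 Da, as variable modifications. Make the urea fresh and avoid heating it, to limit carbamylation, and dilute it to about 1 M before adding trypsin.

Choose mass tolerances that suit your instrument, and use a decoy database to filter peptides and proteins to a 1% false discovery rate. Go ahead with the preparation as written, and take your protein list from that search.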